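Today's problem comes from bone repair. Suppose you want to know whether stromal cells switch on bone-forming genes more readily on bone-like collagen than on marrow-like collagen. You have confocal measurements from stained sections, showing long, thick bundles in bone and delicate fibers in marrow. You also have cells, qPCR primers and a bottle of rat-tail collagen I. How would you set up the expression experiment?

Your qPCR answers that question only if the gels really resemble those tissues. Many of you would compare warm-set with cold-set collagen. But 4 °C is unlikely to deliver those bundles, so a negative result would tell you little.

Instead, gel both at 37 °C and crowd one with 8 kDa polyethylene glycol, or PEG, at 100% volume occupancy. Remember that size. Bigger PEG at that occupancy gives smaller fibers, maybe because the solution is more viscous. Uncrowded collagen, the finest, represents marrow.

For milligrams per milliliter, multiply occupancy, here one, by molar mass, then divide by 2.52 times the cubed hydrodynamic radius in nanometers. Assuming 2.5 nanometers, you get about 200. Prepare twice that in PBS, add an equal volume of 2.25 mg/mL collagen at pH 7.5, incubate for an hour, and wash twice before seeding. Include osmotically matched 400 Da PEG as a fine-fibered control.

The supporting evidence is narrow, so check your fibers against the sections. And measure stiffness. Bundled gels may be around fivefold stiffer, so you cannot credit expression changes to architecture alone.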